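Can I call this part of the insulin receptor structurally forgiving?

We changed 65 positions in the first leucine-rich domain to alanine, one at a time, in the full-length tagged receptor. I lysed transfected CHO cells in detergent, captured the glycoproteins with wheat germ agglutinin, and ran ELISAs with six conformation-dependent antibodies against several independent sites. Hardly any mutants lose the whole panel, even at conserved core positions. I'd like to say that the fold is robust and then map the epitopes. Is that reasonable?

**Best answer:** Your antibodies only met the receptor after detergent extraction and lectin capture. Those steps may expose epitopes differently or select a subset of molecules, so good binding there cannot establish that the membrane-associated receptor tolerates substitution. Your passing core mutants are the ones I would most want to see on cells.

Here is how I would proceed.

1. Use wild type to find the linear range for lysate and each antibody. Too much of either can disguise a partial loss. Titrate separately for flow cytometry, aiming for more than five times background.
2. Stain fixed, permeabilized transfectants with all six antibodies and the tag antibody. **Include the mutants that looked healthy by ELISA**, since only they can reveal what it missed. Any subset should cover conserved and buried positions.
3. In each assay, convert signals to 100 × (mutant − mock)/(wild type − mock), and put aside constructs expressing below roughly 40% of wild type.
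4. Apply one rule to both datasets: all six antibodies below 50% means possible global misfolding.
5. Sort mutants into retained in both, impaired in both, and format-dependent. Replicate borderline calls, and compare by structural region, because overall agreement can conceal one troublesome stretch.
6. Follow up conflicts with surface delivery or insulin-stimulated phosphorylation. Lost signaling alone doesn't prove misfolding, as you might have removed an insulin contact.
7. Map epitopes among unflagged mutants, requiring less than 25% binding for the test antibody and more than 75% for noncompeting controls. Inspect the structure for hits that only support the site from underneath.

The number flagged in a region can differ by something like an order of magnitude, or hardly at all. Large gaps are not widely documented, and flow has its own blind spots, so your comparison has to decide. If you can't run it, report retained binding by solubilized, lectin-captured receptor and drop "robust."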